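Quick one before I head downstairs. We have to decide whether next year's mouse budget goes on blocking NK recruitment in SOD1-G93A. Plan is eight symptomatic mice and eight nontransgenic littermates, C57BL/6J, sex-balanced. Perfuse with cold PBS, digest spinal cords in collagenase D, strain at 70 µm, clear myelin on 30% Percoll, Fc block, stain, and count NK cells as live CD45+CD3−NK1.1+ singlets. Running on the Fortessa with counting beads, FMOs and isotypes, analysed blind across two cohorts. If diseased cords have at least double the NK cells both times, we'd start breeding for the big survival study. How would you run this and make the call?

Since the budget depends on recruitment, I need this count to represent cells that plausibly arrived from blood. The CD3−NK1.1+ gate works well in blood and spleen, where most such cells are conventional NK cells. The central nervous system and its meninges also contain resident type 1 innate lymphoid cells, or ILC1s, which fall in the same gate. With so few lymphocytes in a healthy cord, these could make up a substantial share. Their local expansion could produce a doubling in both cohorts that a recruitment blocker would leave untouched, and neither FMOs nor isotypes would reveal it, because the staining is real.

But need the cells in this gate be lymphocytes at all? Most CD45+CD3− cells in a perfused cord are microglia and macrophages, which far outnumber NK cells and ILC1s together. Only NK1.1 separates them from your count, and its selectivity in spleen is no guarantee in degenerating tissue. In symptomatic mice these cells multiply and change their surface proteins, so even a small positive fraction could double the count in both cohorts. Fc block and isotypes would give no warning if they really expressed the antigen. Bright CD45 alone would not settle it either, because macrophages are bright too. By weight of numbers, this is the first risk to exclude. Labs disagree about NK infiltration in this model, so I would test it in these cords without assuming either answer.

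I would extend the panel in two ways. Add CX3CR1 and F4/80 to set myeloid cells aside first and see how much of the NK1.1 signal they carry. Then add NKp46 and CD49b, requiring both on the remaining CD3−NK1.1+ cells, which also leaves out most ILC1s. Start breeding if that population doubles per cord in both cohorts. If only the original gate doubles, hold the budget.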